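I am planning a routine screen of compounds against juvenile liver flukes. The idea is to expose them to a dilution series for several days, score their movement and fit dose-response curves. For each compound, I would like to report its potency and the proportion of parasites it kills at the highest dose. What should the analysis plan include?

Plan a separate measurement for each question. Use movement to obtain an IC50, labelled as motility inhibition. For killing, follow the last reading with live/dead staining of the same parasites, checked against solvent and killing controls. Calculate percentage killed as 100 × confirmed dead / total examined, noting ambiguous cases separately. Scoring stillness as death can greatly exaggerate killing, because fully immobilised juveniles may survive for days at doses a thousandfold above that IC50. For any wells left unstained, give the number moving, mark survival as undetermined and make no flukicidal claim.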